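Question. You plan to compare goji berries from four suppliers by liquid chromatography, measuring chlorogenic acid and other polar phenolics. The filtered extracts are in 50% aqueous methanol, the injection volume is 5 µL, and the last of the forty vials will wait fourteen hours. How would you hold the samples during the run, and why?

Model answer. A long wait invites cooling, but a temperature chosen to preserve a mixture can selectively deplete it, for instance by driving a barely soluble component out of solution. Goji berries contain such a compound: the very apolar zeaxanthin dipalmitate loses signal in a chilled tray, probably through crystallization, and should be held at 20 °C.

That route of loss requires an analyte close to its solubility limit. Here the targets are polar phenolics in aqueous methanol, which stay dissolved on cooling, so late vials will not be underestimated for that reason. I would cap the vials, set the autosampler to the usual 10 °C and run all forty as one batch.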